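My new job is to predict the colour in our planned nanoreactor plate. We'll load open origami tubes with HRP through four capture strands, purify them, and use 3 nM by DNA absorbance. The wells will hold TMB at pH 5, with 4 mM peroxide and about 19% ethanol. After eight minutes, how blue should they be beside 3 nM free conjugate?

The two concentrations look alike, but they count different things. One counts catalysts, and the other counts places where a catalyst might be. Whenever I swap one for the other, I assume both full occupancy and unchanged behaviour. Here I won't know how many tubes hold HRP, and the DNA wall might hinder diffusion, lower the local pH or keep TMB away, though those are hypotheses. If I promise equal colour, a pale plate will be taken as proof that loading failed.

The size of any gap isn't something I can reason out. I know that tubes like ours can have about a fifth of the free maximum rate with oPD, and lose more with TMB, so paler wells wouldn't surprise me. But the picture varies from lab to lab. HRP in closed, well-loaded cages can be 9–10 times as fast as free enzyme with ABTS at pH 7.5, and whether geometry, loading, pH or something else is responsible is untested. I shouldn't bank on either outcome.

I'll give my forecast after a pilot spanning 0.3 to 120 nM tubes. The free reference will get empty origami that can't capture enzyme, with the same pH, salts and ethanol. Tubes without capture strands will go through loading and purification to expose leftover HRP. Using blank-corrected initial slopes from separate loadings, I'll calculate activity per origami relative to free conjugate, divide 3 nM by it, and check that this dose gives the blue we want at eight minutes.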